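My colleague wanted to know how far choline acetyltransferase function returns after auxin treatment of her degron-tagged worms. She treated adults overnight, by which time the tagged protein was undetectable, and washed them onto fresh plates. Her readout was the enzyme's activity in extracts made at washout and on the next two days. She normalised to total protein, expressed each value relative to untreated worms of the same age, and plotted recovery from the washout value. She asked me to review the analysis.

Using washout as the point of maximum loss is standard, and it can mislead when the measured function lies far downstream of the target. A behaviour may carry on for hours after the protein disappears, then fail during washout because the protein is still scarce. Such experiments need an onset time course for each behaviour before recovery can be interpreted.

Here, however, she assayed the target enzyme's own activity. An extract supplied with substrates reports the active enzyme present when the worms were collected, so there is no delayed response waiting to appear. The protein was already undetectable at washout. If it returns slowly, her curve will simply rise slowly.

Her analysis should stand. For each independent preparation, she can calculate the fraction regained as (later relative activity minus relative activity at washout) divided by (one minus relative activity at washout), then report the mean and confidence interval. The routine requirements for blanks and a linear assay range apply. No additional onset series is needed, and she should describe the result as recovery of enzyme activity.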